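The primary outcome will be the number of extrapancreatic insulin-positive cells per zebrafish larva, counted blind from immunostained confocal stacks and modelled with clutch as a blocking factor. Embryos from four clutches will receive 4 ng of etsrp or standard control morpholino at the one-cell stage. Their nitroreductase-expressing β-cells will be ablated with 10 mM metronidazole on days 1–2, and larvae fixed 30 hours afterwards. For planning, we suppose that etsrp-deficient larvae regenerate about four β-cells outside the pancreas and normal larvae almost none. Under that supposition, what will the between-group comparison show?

Let's put the two groups side by side. They share clutches, injection, morpholino dose, metronidazole and fixation time, so general handling effects should largely cancel. Sequence-specific off-target effects would not, because the standard control has a different sequence. To change our prediction, though, such an effect would have to erase the extra cells or kill the larvae that carry them. At a moderate 4 ng that is unlikely, and we have already supposed that etsrp deficiency produces those cells. Off-target action matters for proving the mechanism, where a mutant or rescue would help, but gives us little reason to expect different counts.

We should also ask whether ablation is equal, since etsrp loss disrupts blood vessels. If metronidazole needed the circulation, morphants might retain more original β-cells. But it is a small, permeant molecule supplied in the bath at 10 mM for about a day, and the embryo is only a few hundred micrometres thick. Diffusion should deliver it in both groups. Survivors would also lie mainly in the islet, outside our count.

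Finally, we fix at a little over three days, when a morpholino may be weakening. The early period when etsrp directs mesodermal fate is well covered, however, so fading would be unlikely to undo the effect.

We therefore expect a clear excess in etsrp morphants, about four extrapancreatic insulin-positive cells per larva against nearly zero, in the same direction across all four clutches. We should report the absolute difference with its interval, because a near-zero control mean makes the fold change unstable. If controls are all zero, a permutation test within clutches will behave better than an ordinary log-link count model.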